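# PNGase F can erase a Western blot signal from a glycan-independent antibody

When you deglycosylate a protein for a Western blot, it is natural to expect an antibody against a linear, glycan-independent epitope to give a sharper, equally strong band. The monoclonal antibody AP33 instead fails to detect PNGase F-treated soluble hepatitis C E2 (strain H77) after reducing SDS-PAGE, although it detects the untreated protein. On the Coomassie-stained gel, the band shifts from about 65 to 35 kDa and remains visible. The blank blot lane occurs with E2 from both suspension 293T CD81-knockout cells and 293-F cells.

AP33 does not need a glycan to bind, but its contact residues lie beside the glycosylation site Asn-417. PNGase F converts glycosylated asparagine to negatively charged aspartate as it removes the glycan. A change at this site may disrupt the epitope, but that explanation isn't established, and poor transfer of the deglycosylated protein remains possible.

Assess EndoH separately. It removes only high-mannose and some hybrid glycans, leaving the asparagine intact with one sugar attached. AP33 still detects EndoH-treated E2, and the pattern depends on the producer line. E2 from suspension 293T CD81-knockout cells becomes a faster-migrating smear, whereas E2 from 293-F cells barely shifts.

Whether the signal loss extends to other antibodies, glycoproteins or strains, to E1E2 on particles, or to ELISA and biolayer interferometry isn't established. Treat an occupied glycosylation site within or beside an epitope as a reason to check, even if the asparagine is not a mapped contact. Don't assume that distant epitopes or polyclonal sera are safe. An antibody already shown to detect your digested protein remains a sound choice.

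Coomassie staining works for following the digestion of purified E2. Include an enzyme-only lane, because PNGase F itself runs near 35 kDa and can be mistaken for deglycosylated E2.

To check your antibody, transfer duplicate sets of untreated, mock-digested and PNGase F-treated samples from an unstained gel. Probe one set with your antibody and the other for a tag or an epitope far from any glycan. If only your antibody loses the digested band, recognition has failed, and the other probe is the first thing to try for digested samples.

When planning or predicting an AP33 blot of soluble H77 E2, expect a blank PNGase F lane rather than a strong 35 kDa band, and do not conclude from that blank alone that the protein is gone.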